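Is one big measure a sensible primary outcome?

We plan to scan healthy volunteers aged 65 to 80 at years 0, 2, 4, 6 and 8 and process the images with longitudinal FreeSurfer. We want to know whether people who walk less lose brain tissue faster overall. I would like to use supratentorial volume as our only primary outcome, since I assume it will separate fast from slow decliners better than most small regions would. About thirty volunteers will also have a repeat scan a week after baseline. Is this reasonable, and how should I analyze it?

Best answer: Yes, it is. Picking a global measure for its supposed precision goes wrong when that measure is mean cortical thickness, total cortical volume or total subcortical volume. In healthy older adults, those capture individual change little or no better than a typical region. The mistake is most costly when it is used to justify a short study, because two-year slopes have a reliability of only about 0.25 across structural measures.

You have chosen supratentorial volume, which does capture change more reliably than most regions. It also matches your question about overall tissue loss, and at eight years structural measures average a reliability of around 0.8. The ordinary analysis will serve you well.

1. Run all of each person's scans through the longitudinal stream and inspect the output as usual.
2. Fit a straight line to each person's volumes against the actual scan times, and express the slope in percent per year.
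3. To report reliability, first take the variance of those slopes after adjusting for age, sex and scanner, using people with at least four scans over more than four years.
4. Calculate the error variance, E, as half the variance of the percentage differences between the baseline and one-week scans.
5. Calculate T, the sum of squared deviations of scan times from their mean. For complete attendance it is 16 + 4 + 0 + 4 + 16 = 40.
6. Subtract the average E/T from the slope variance to get the true slope variance, S, and report reliability as S/(S + E/T).
7. Test your hypothesis in a mixed model with random intercepts and slopes. The term of interest is walking by time, with age, sex and their interactions with time as covariates.

Register supratentorial volume as your primary outcome and keep your schedule.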